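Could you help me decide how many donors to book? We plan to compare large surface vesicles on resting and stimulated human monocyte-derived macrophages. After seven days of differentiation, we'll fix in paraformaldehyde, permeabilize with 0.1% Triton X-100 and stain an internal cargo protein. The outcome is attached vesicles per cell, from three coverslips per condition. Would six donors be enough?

That depends on how many vesicles reach the microscope, and yours must first cling to a surface through a chemical extraction. Procedures that open cells tend to break their frailest associations as well. RNA researchers meet this when a loosely bound RNA leaves its ribosome during lysis and separation, and is mistaken for one that never bound.

Your vesicles may be in that RNA's position. If Triton strips both groups nearly bare, you could conclude that stimulation does nothing, however many donors you recruit.

In the mouse line J774A.1, fixed vesicles detach at a mere 0.01% SDS plus 0.004% Triton. Even mild immunostaining removes something like half, although that estimate is rough. For human cells this is a suspicion, so run a pilot before booking.

Compare your protocol with 0.0015% SDS plus 0.0006% Triton in PBS, applied for 8 minutes at room temperature and followed by a single gentle wash and detergent-free staining. For each, divide transmitted-light counts after staining by those just after fixation. Confirm that internal signal exceeds no-detergent and isotype controls. Then estimate donor variation and sample size using the mildest condition that stains, treating its counts as lower bounds.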